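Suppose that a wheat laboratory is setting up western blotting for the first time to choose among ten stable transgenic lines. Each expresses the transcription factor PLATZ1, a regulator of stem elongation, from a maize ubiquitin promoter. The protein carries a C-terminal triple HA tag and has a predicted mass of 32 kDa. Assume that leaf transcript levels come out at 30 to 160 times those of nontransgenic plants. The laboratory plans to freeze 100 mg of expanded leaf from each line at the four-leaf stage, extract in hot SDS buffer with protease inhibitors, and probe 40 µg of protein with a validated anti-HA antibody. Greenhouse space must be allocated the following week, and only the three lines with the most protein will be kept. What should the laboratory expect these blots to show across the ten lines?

My first thought is that a strong promoter and abundant transcript should give ten clear bands. But 30 to 160 times what? A regulator of stem elongation may be barely transcribed in expanded leaf, so a large multiple could still be a modest amount of message. Those figures show that the transgenes are active, without telling me how much protein accumulates.

Could the method lose the protein? Hot SDS dissolves nuclei and rapidly inactivates proteases, so I doubt it. The antibody is validated, a protein of this size transfers readily, and the maize ubiquitin promoter works well in wheat leaves. The transcript levels also rule out complete silencing.

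What I cannot dismiss is turnover in the living plant. Transcription factors are often short-lived, and inhibitors in the buffer cannot recover protein degraded before harvest. Rubisco will also take up much of the 40 µg, leaving nuclear proteins a small share. If excess PLATZ1 restricts growth, regeneration may even have favored lines that accumulate little. These are inferred risks, but they all point toward weak signal.

Would the roughly fivefold transcript range (160/30 = 5.3) still separate the lines? It could if the bands are comfortably above background. Near the detection limit, however, the top three might reflect noise, with little time to repeat the blot.

I would therefore expect faint or undetectable bands in many lines, possibly all ten, with any signal at or slightly above 32 kDa and only loosely following transcript. I think an unreliable ranking is somewhat more likely than a clean one, although I do not know this protein's stability. I would run the blot with a dilution series of an HA-tagged positive control, so that blank lanes are interpretable, and agree beforehand to allocate space by transcript level if the bands cannot be quantified.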